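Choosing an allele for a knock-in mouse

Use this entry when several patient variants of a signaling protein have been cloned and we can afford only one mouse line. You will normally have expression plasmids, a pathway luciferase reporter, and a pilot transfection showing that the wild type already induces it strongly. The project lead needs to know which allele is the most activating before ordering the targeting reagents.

The customary ranking uses luciferase at 24 to 48 hours, when overexpression may have saturated the response. Alleles that differ threefold can then tie, leaving noise to choose the mouse.

1. Transfect 100 ng each of effector and reporter per well of a 24-well plate. Include neutral plasmid controls to define baseline.
2. **Lyse about 9 hours after adding the mix.** This matters most, because weaker alleles have had less time to catch up. Go somewhat later if signals barely exceed baseline.
3. If material permits, run twofold effector steps from 6 ng at 24 hours, holding reporter and total DNA fixed. This locates the plateau.
4. Divide each signal by its same-time control, then by wild-type induction. Keep conditions separate, since pooling dilutes real gaps.
5. Blot matching wells, because extra protein can mimic extra activity.
6. Nominate an allele only from conditions where signals still rise with dose or time, since plateau ties are uninformative.

The 9-hour figure has narrow support, so confirm the window for each line and reporter.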